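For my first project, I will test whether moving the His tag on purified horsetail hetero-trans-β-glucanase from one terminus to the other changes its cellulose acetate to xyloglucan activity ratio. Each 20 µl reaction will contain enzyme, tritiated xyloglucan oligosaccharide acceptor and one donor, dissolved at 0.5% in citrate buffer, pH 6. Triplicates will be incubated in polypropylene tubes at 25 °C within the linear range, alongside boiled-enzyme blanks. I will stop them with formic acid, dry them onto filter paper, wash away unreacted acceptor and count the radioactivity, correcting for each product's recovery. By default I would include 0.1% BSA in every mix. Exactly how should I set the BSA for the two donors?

The quantity being compared is a ratio of two activities, so BSA matters if it distorts that ratio differently for the two tagged enzymes. At 0.1%, each reaction contains 20 µg of BSA alongside 100 µg of donor. Its job is to keep dilute enzyme from being lost to the tube wall or denatured at surfaces.

Albumin can also coat insoluble cellulose and change how much enzyme adsorbs to it. Here, however, both donors are dissolved, so there is no cellulose surface in the reaction, and the paper is encountered only after acid has stopped the enzyme. Albumin has weak esterase-like activity, but chiefly towards activated aryl esters, so appreciable deacetylation of cellulose acetate at pH 6 and 25 °C is implausible. It binds hydrophobic ligands well, but a neutral, hydrophilic oligosaccharide acceptor is a poor candidate for sequestration.

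During drying, denatured BSA might trap some radioactive acceptor or alter how well the products stay on the paper. The boiled-enzyme blanks contain the same BSA and so measure trapping, while the recovery correction for each product covers differences in retention. Any modest remaining effect peculiar to one donor would apply to both constructs and largely cancel when their ratios are compared.

Omitting BSA, or varying it between donors, is less safe. The two polysaccharides may protect the enzyme from surface losses to different degrees, and tag position could affect those losses. Unequal amounts of active enzyme could then look like a change in donor preference.

There is therefore little risk in the default. BSA should be 0.1% w/v final (1 mg/ml) with both donors, for both constructs and in all blanks, which is 2 µl of a common 1% stock per 20 µl reaction.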